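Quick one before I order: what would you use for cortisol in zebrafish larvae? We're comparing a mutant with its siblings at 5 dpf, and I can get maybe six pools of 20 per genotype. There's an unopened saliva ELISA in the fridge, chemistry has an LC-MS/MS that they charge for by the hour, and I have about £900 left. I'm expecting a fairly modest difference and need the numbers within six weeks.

I'd use the saliva ELISA, provided it's in date and passes a quick pilot. Cortisol is identical across species, and saliva kits are widely used on larval extracts. Variation between pools will probably limit you more than the assay, while LC-MS/MS method development could swallow your £900.

In the first fortnight, test spare wild-type pools of 20. Immobilise them rapidly in ice-cold water, drain and snap-freeze. Homogenise in 150 to 200 µL of water, extract twice with 1 mL of ethyl acetate, dry the combined organic layers and redissolve in about 60 to 100 µL of assay diluent, enough for your kit's duplicates. Check that serial dilutions parallel the standards, that a spike added before extraction gives roughly 80 to 120% recovery, and that larvae collected ten minutes after swirling read higher. If baseline values sit near the bottom standard, reduce the final volume or enlarge the pools.

Collect the real samples in weeks three and four, at the same time of day, alternating genotypes and matching them within clutches. Sort larvae into their pools the day before, since handling raises cortisol within minutes. All 12 pools fit on one plate in duplicate, so use spare strips for the pilot and keep money for a second kit.

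Treat each pool as one replicate and include clutch in the analysis. With 20% variation between pools, six per genotype gives you about 80% power for a 35% difference. If you expect less, extra clutches are your best investment.

Switch to LC-MS/MS if the dilution check fails, or if the mutation affects steroid synthesis, because accumulating precursors can cross-react with the antibody. Ask chemistry now whether they already run cortisol with a deuterated internal standard, so that fallback fits your deadline.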